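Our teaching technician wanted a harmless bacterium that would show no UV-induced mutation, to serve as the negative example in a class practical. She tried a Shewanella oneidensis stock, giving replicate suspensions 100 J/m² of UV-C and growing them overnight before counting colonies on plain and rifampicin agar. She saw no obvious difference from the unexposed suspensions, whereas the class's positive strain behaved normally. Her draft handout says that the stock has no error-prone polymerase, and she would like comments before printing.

The stock needs testing at low doses before it can serve as a negative example. A mutant is counted only if it survives, so a dose that kills nearly everything may erase the response, and the next day's viable count will not reveal the loss. The positive strain shows that the assay works for that strain, which may be far more tolerant.

I suggest the following rerun.

1. Prepare several independent mid-exponential cultures and give portions of each 0, 2, 5, 10, 20 or 100 J/m². This change matters most, because induction that is invisible at the top of such a range can be substantial near the bottom.
2. Standardise the medium, density and depth so that shielding does not vary. Treat known Pol V-positive and Pol V-negative strains identically.
3. Dilute and plate from each dish straight away to find the surviving fraction.
4. Let the remainder grow overnight away from light, then determine resistant and total viable counts. Their ratio is the mutant frequency.
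5. Express each dose's median frequency as a multiple of the unexposed median. Assess the increases with a rank-based test adjusted for multiple comparisons.
6. Try still smaller doses if the lowest produces the greatest induction or severe killing. If there is no killing at all, inspect the lamp and look for shielding.

This masking is documented in only a few pseudomonads, and its mechanism is unproven. Plotting her own induction and survival values against dose will show whether it applies to Shewanella.

Meanwhile, her result should read "inconclusive; lower doses not tested". If the series stays flat even where survival is good, the handout can say that induction was not detected, giving the doses and survival. The sentence about polymerases should go in either case. Bacteria with multiple Pol V operons can fail a high-dose assay, and bacteria with none can respond modestly at a low dose, so such statements require genetic evidence.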